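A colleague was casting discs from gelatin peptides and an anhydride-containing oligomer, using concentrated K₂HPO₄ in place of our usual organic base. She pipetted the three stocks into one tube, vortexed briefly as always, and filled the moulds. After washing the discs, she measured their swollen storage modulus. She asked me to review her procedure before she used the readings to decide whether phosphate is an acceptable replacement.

The modulus of these gels depends on how uniform the mixture was when cross-linking began. Concentrated phosphate forms a white precipitate with the peptide, and her oligomer could react before it dissolved, which makes gels weak and uneven. I recommended recasting. She should mix peptide and phosphate thoroughly for at least 30 s, continue until completely clear, and only then add oligomer, vortex for 5 s and cast. Adding phosphate last would risk the same overlap. Comparing the new discs with organic-base controls will give phosphate a fair test.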